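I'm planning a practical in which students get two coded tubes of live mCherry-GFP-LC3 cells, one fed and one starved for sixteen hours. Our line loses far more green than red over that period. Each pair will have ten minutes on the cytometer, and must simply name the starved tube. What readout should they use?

The natural choice, GFP/mCherry, has a denominator that responds to the treatment, and an unsteady reference can distort a comparison. In viral entry screens, for instance, a supposedly universal control enters some cell lines poorly, probably because its route is blocked, which inflates scores divided by it.

With your reporter, lysosomes digest mCherry after quenching GFP. At around six hours the two losses can nearly cancel, although labs report mixed results, and anyone measuring early flux should check their own line.

To spoil your exercise, however, red loss would have to roughly match green loss, and at your time point it falls well short. It will narrow the gap between the tubes without changing their order. Have the students gate live single cells, calculate GFP/mCherry per cell as usual, and name the tube with the lower median as starved.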